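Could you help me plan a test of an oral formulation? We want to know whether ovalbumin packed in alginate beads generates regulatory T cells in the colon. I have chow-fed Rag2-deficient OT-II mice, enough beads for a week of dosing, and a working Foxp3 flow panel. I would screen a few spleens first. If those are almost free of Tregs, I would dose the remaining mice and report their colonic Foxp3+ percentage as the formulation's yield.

Keep some of those mice off ovalbumin, and take their colons too. My concern comes from another ovalbumin-specific line, Rag2-deficient DO11.10. On chow, with no antigen given, those animals lack thymic Tregs and have hardly any splenic ones, yet Foxp3+ cells can make up more of their intestinal CD4+ population than in wild-type mice. Labs get differing results, and it isn't established that the pattern carries over to other receptors such as OT-II, so measure it in your animals.

1. Prepare colonic lamina propria and spleen from untreated mice on your usual chow.
2. Gate on live CD4+ cells bearing the transgenic receptor, and compare the Foxp3+ percentages. A clearly higher colonic value means that your spleen screen would miss existing Tregs.
3. Assign the other mice to ovalbumin beads or empty beads, keeping the chow and dosing schedule identical.
4. Process the colons from both groups together, using the same gates.

Report the formulation's effect as the mean colonic percentage with loaded beads minus the mean with empty beads.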